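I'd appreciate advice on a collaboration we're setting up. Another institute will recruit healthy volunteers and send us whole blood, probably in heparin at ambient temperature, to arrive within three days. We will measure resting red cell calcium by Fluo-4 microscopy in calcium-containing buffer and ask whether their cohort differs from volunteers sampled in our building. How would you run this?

A quick comparison could label their cohort as high in calcium when the difference arose in transit. Ambient heparin storage pushes up the resting Fluo-4 reading within three days, and so does EDTA. Even calling that extra signal calcium goes beyond the evidence, since the dye may behave differently in stored cells.

The change that matters most is to use properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, maintained at 4 ± 1°C and measured inside 72 hours. Chilling also protects the reading in heparin, but CPDA best limits vesicle shedding and tolerates 22°C should cooling fail. Treat your own cohort's blood the same way.

Reports from different labs are mixed, so confirm this in yours. Give several local donors' heparin and CPDA samples a mock journey at 4°C and 22°C, with occasional shaking. Measure them alongside those donors' freshly collected heparin blood under identical conditions. Reject any handling that adds appreciable hemolysis, or signal bias and scatter that aren't small against your target effect. Unless that rules out cold CPDA, write it into the shared protocol.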